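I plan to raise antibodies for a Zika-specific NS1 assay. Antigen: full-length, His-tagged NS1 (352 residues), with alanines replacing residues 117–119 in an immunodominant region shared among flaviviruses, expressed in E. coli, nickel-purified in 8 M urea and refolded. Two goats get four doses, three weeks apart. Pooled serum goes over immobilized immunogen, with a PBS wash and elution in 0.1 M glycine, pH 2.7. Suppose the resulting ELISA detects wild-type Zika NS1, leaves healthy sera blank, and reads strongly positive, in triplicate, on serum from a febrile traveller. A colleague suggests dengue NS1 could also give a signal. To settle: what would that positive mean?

Let's follow one NS1 molecule. It is made without glycans in E. coli, unfolded in urea and refolded, perhaps imperfectly. We might worry that it no longer resembles native antigen, but the ELISA detects wild-type Zika NS1, so enough relevant epitopes survive.

Now it enters a goat, where B cells sample its whole surface. We have changed three residues out of 352, which may spoil one shared epitope. The rest is still roughly half identical to dengue NS1, with conserved patches in both the wing and the beta-ladder. B cells recognizing those patches expand alongside the Zika-specific ones, and each boost stimulates them again.

Next we follow one of their antibodies onto the column. It meets the very protein that raised it, binds, stays through the PBS wash and comes off in glycine with the Zika-specific antibodies. Once neutralized, it is just as ready to bind. At no point have we selected against it.

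Finally, it sits in a well and meets the traveller's serum. If that person has dengue, NS1 may be present at hundreds to thousands of nanograms per millilitre, generally far above Zika levels. A sandwich needs both capture and detection, but NS1 is oligomeric and offers repeated copies of each shared epitope. Even cross-reactivity of a few percent could therefore give a strong signal. Healthy sera contain neither antigen, so their blank readings cannot test this.

So our colleague is right. The positive suggests flavivirus NS1, but does not identify Zika, and a strong signal fits dengue at least as well. We should pass the antibodies over immobilized NS1 from all four dengue serotypes, keep the flow-through, and confirm that it detects Zika while ignoring high concentrations of dengue and other relevant flavivirus NS1. The traveller needs Zika and dengue RT-PCR.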